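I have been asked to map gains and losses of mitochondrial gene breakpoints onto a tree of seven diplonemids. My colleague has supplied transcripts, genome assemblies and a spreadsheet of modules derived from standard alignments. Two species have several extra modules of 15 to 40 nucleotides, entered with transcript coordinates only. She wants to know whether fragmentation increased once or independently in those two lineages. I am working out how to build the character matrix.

A tree drawn straight from this spreadsheet could show increased RNA editing as increased fragmentation. The extra modules have no genomic coordinates, so they may simply be places where the aligner gave up. Dense A-to-I and C-to-U editing at the end of an ordinary module would cause that, and each misread end would give me a false breakpoint.

I therefore need to revisit both neighbours of every such entry before scoring it. I will pull their adjoining genomic flanks, a little longer than the gap and oriented like the transcript, and continue the alignments without indels. I will permit only genomic A read as G and genomic C read as T. Leftover junctional T runs may be added uridines.

A convincing fit means I lengthen the neighbour and delete the extra breakpoint. A handful of matching bases settles nothing. If both flanks fail, I will search contigs and raw DNA reads with equal tolerance, and score unresolved cases as unknown.

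I cannot copy a verdict between species, because one lineage really may be both more edited and more fragmented.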